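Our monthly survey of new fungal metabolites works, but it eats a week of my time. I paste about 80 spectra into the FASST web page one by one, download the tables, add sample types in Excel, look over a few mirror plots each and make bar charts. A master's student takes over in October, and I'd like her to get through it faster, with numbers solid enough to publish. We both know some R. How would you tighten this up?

I'd replace the pasting and Excel work with one R pipeline that calls the FASST API, leaving her time for checking matches. Keep the spectra in one MGF with a compound sheet, read them with Spectra and MsBackendMgf, and submit them with httr2, using retries and a short pause between requests. Save each raw response so interrupted runs can resume, and log failures separately from searches with no hits.

Start with cosine 0.7 and precursor and fragment tolerances of 0.02 Da for high resolution data, with analog searching off. FASST scores simplified spectra, which can greatly inflate counts, and a few mirror plots won't fix that. Fetch and cache every hit's original spectrum by its universal spectrum identifier (USI), setting aside any you can't retrieve, and recompute the cosine on unfiltered peaks. Keep hits still above 0.7 with about five matched peaks, and log the fraction surviving per query, since losses can be uneven.

Join the survivors to ReDU metadata by dataset accession and file path, keeping unmatched files as unannotated. Your old Excel labels can become a lookup table to fill gaps.

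For publication, count unique files per compound, since repeated scans inflate totals. Divide by the number of searchable files of each sample type, and report how many independent datasets contribute. Include blanks and culture media to expose contaminants. Have a Quarto report draw the charts and mirror plots, showing borderline, random and biologically surprising hits, because the best matches tell you little about errors. Grade 100 to 200 matches across the raw score range once, then fix your cutoffs. Describe the results as spectral matches, as isomers may be indistinguishable.

If you mainly want to know which organisms make these compounds, try the existing microbeMASST batch scripts first. They need a little Python and the same rescoring, but supply curated taxonomy.

Allow a week or two to build this, after which I'd expect about a day per month. Before October, rerun a month you did by hand and explain any differences, then have her run the next one from your README alone. Use Git and renv, and archive the search date, index name and metadata snapshot, since the public data keep changing.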